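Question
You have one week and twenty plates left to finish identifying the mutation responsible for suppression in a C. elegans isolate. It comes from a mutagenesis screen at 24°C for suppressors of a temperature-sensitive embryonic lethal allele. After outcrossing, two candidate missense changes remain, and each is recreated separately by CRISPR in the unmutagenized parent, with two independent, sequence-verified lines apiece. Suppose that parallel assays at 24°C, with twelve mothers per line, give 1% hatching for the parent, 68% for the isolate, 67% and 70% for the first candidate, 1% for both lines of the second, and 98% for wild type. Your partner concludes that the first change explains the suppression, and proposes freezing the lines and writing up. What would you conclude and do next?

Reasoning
Let's see whether anything other than the first change could produce those numbers. The usual worry after mutagenesis is that a linked, unnoticed mutation does the work. Here, though, the change was rebuilt in the unmutagenized parent, so passengers from the screen did not come with it.

Could CRISPR have introduced a different suppressor, or could the lethal allele have reverted? Either accident would have to occur in two independent lines and give nearly the same partial rescue as the isolate both times. That is very unlikely. Both lines carrying the second candidate also remain at 1%, which argues against the editing procedure itself improving hatching.

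A cool incubator could rescue a temperature-sensitive allele, but the parent was assayed in parallel and hatched at only 1%, so the conditions were restrictive. Embryos from one mother are not independent replicates, yet you have twelve mothers per line, and ordinary variation among mothers would hardly turn 1% into 67% and 70%.

What about the gap between those values and the wild type's 98%? It shows that suppression is partial. The phenotype you set out to explain is the isolate's 68%, and the first change reproduces that by itself. There is no evident remainder for the second candidate to explain, so a double mutant would have little to resolve. A tiny modifying effect is not excluded, but your conclusion does not depend on excluding it.

Repairing the change in the isolate would formally test necessity, though it is unlikely to alter the identification and would be a squeeze within a week. Knockdown or dominance tests would address how the suppressor acts, which is a separate question from which mutation it is.

I agree with your partner, and with high confidence. The first missense change is sufficient to account for the isolate's suppression at 24°C, while the second shows no detectable suppression alone. Use the plates to grow the lines for freezing, and spend the rest of the week writing up.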